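"Just a pH artefact," you might say, when a chloride channel blocker makes a neuron's sensor report more chloride. You could be discarding a real rise. The blocker also shifts membrane voltage, which probably pulls chloride in elsewhere. Touch one part of a coupled system, and your measurement includes its neighbours' responses.

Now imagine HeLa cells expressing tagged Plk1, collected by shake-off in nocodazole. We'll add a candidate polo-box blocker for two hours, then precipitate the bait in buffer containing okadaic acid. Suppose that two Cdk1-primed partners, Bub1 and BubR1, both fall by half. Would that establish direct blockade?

Again we're reading one drug's net effect as one action, so a neighbour's contribution would be misassigned. For voltage, substitute Cdk1 activity, which creates both docking sites. This time the neighbour would mimic the expected result, and both bands could agree for the wrong reason.

Such partners can lose a third to more than half of their recovery indirectly, even with those additives, probably because Plk1 inhibition weakens feedback to Cdk1. Your whole result fits inside that range. Labs have had mixed results, so find out in your cells.

Measure the phosphorylated form of PBIP1, also called CENP-U, which Plk1 primes for itself. Normalize to bait, and make sure that form survives in the input. Then repeat with a compound-resistant bait that still binds phosphopeptide. Claim direct blockade if wild-type bait loses PBIP1 while resistant bait keeps it.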